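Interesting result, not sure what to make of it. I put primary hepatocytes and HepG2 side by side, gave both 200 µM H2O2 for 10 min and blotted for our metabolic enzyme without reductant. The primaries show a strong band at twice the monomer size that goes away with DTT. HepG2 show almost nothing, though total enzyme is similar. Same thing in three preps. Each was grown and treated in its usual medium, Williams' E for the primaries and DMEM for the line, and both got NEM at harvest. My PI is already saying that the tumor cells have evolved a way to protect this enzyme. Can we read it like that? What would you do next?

Not yet. The difference is reproducible, but cell type and medium changed together, so the cells may not have seen the same dose or had the same fuel for reducing disulfides. DMEM often contains 1 mM pyruvate, about four times as much as Williams' E, and that alone can halve the peroxide in roughly five minutes. It also often has 25 mM glucose, against 11 mM in Williams' E, so check your bottle.

I'd work through the explanations in this order:

1. The exposure differed. Wash both cultures and treat in the same warm HBSS with glucose, without pyruvate or serum, matching the volume and cell protein per well. Try 0, 50, 200 and 500 µM for 2 and 10 minutes. Measure the remaining peroxide with a FOX or Amplex Red assay, including cell-free wells of each original medium. If HepG2 now form the band, the treatment medium explains much of your result.

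2. Culture history matters. Growth in high glucose can hide some peroxide-induced disulfides even when you treat in buffer, probably by supplying NADPH for their reduction. That may not hold for your enzyme, so grow and treat HepG2 in 5.6 and 25 mM glucose DMEM for several days, with untreated controls in both. The two media also supply different amounts of glutathione precursors, and isolation stresses hepatocytes. Grow HepG2 in the complete hepatocyte medium too, and check whether untreated primaries already have the band.

3. HepG2 clear peroxide or reduce disulfides faster. Blot the same lysates for peroxiredoxin 1 or 2 dimers, adding catalase to the NEM wash to prevent oxidation at harvest. Weak oxidation of both peroxiredoxin and your enzyme suggests general antioxidant capacity. If 1 to 2 µM auranofin for an hour reveals the band, thioredoxin-dependent defenses are probably suppressing it. Include auranofin alone.

4. The enzyme itself differs. If peroxiredoxins respond equally in matched media but your enzyme doesn't, treat desalted, NEM-free lysates with peroxide or diamide. A persistent difference points to an isoform, modification or binding partner. The band could also be a disulfide with another protein of similar size, which IP and mass spectrometry would settle.

Even if the difference survives, "evolved to protect" needs more tumor lines, more donors and evidence that the dimer affects activity. For now, tell your PI that HepG2 accumulate less of the disulfide-linked form under these conditions.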